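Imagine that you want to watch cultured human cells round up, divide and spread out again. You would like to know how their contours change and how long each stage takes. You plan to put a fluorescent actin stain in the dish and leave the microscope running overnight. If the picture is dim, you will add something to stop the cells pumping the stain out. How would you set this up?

Many of you would reach for a little SiR-actin, and then for verapamil. Here is what those do to living HeLa cells. SiR-actin makes the membrane bleb and the actin gather into bright clumps within six hours, even at 100 nM. At 500 nM it also slows migration. Add verapamil, and you get clumps and extensive blebbing as early as one hour, even in cells that are not dividing. Not every line blebs, but you cannot take a low dose as proof of an undisturbed cell.

Remember that the actin cortex controls the contour you want to measure, and that SiR-actin derives from jasplakinolide, a filament stabiliser. A related probe, SiR-XActin, largely avoids these artefacts in HeLa cells and has no significant effect on division timing. It may be gentler because it binds much more weakly, or because each bound molecule stabilises less. The switch works either way.

So, for your overnight movie, put 1 µM SiR-XActin in the medium and leave the verapamil on the shelf. Give the cells about two hours in the incubator, skip the wash and excite near 652 nm.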